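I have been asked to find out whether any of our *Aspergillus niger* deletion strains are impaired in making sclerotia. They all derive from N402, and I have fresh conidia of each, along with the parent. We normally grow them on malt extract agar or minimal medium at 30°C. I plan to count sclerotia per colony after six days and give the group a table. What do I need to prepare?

N402 won't give me sclerotia in six days on plain malt extract agar, so a defective mutant would look just like its parent. I need dedicated plates of malt extract agar with 1% (v/v) Triton X-100, or 10 mL per litre, on which N402 forms them all around its colonies. Supplementing our minimal medium is out, as bench experience says Triton fails there and on complete medium. I'll spread 25–100 conidia per plate, keep the parent on the same batch, and count a mutant's zero only if it grew adequately and the parent responded.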